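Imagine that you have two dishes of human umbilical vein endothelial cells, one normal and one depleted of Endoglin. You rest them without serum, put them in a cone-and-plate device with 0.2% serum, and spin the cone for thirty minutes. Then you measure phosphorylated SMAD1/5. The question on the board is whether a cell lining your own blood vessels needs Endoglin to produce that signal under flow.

Now, when did your endothelium last go without plasma? By removing serum, you removed most of the BMP9 and BMP10, making a protein that catches them look vital. So build your main comparison around cells that stay in twenty percent serum, never starved, static dishes too. Sample at thirty minutes and again at twenty-four hours, because vessels experience flow continuously. Expect the early defect to vanish, and the depleted cells eventually to overshoot the controls. Call Endoglin necessary only if signaling still fails with ample ligand. Remember, though, that this picture awaits testing in real vessels.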